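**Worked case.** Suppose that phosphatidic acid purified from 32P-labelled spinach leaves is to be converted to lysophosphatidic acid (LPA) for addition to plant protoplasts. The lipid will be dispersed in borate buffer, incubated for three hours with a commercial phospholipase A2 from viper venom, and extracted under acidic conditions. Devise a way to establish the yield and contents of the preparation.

**Analysis.** The plan leaves a newly formed molecule in the mixture that made it, and assumes that nothing further happens. Yet a procedure can generate species of its own, which are then misread. A mechanistically different example is PCR of two splice variants, where long and short products pair into looped hybrids that resemble new variants on a gel.

Here the possible source is the venom preparation, and the misreading would be an omission. Only phosphorus is labelled, so any lipid deprived of it would go unrecorded, flattering the apparent conversion and purity.

Commercial phospholipase A2 from bees can convert part of the LPA to monoglyceride, probably owing to accompanying phosphatase. Complete replacement of the substrate spot by an LPA spot therefore does not establish a quantitative yield, or an extract of only LPA and fatty acid. The viper enzyme is suspect by analogy and should be checked.

**Procedure.** Incubate samples with and without enzyme. Count both extraction phases against the input, and chromatograph the aqueous phase to identify inorganic phosphate. Resolve the organic phase in hexane/diethyl ether/acetic acid (60:40:1) beside monoglyceride, diglyceride and fatty acid standards, and stain with primuline. If monoglyceride is present, isolate the LPA by preparative TLC, recheck it by staining, and determine its phosphate content.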